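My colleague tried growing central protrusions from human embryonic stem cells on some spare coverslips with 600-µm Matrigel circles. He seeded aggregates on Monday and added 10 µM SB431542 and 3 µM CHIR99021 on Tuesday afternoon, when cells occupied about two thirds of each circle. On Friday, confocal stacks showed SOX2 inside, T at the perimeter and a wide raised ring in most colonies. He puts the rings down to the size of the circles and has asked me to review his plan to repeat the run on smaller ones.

Move to 350-µm islands and keep the induction schedule. His reading is right: diameters of 500–700 µm give doughnuts, whereas 200–350 µm gives central protrusions.

When a protrusion fails to appear, it is worth asking whether the islands were full at the start of treatment. Confluent colonies mostly swell into domes, usually with a normal SOX2 center and T edge, so their staining hides the mistake. His circles, however, were about two thirds covered, which is within the working range of at least about half covered but not yet full. His stacks also show rings, as expected for subconfluent colonies of this size. Nothing here calls for earlier induction or lower coverage.

He should start the smaller islands at similar coverage, use the same concentrations for three days with daily medium changes, and look in side views for a localized peak above a flat base. Any living doughnuts are still useful, because they can yield polarized organoids, although with a larger ventral share. The repeat can go ahead as proposed.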